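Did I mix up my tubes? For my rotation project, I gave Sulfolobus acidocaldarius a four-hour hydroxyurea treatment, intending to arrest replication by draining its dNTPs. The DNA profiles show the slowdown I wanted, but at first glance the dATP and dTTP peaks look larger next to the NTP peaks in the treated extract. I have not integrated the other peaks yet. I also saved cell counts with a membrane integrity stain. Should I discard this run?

Keep it, because your labels may well be right. Hydroxyurea drains pools by inhibiting class I ribonucleotide reductase, but Sulfolobus relies on a class II enzyme. When forks slow and synthesis carries on, leftover dNTPs can accumulate. In the related S. solfataricus, the rough expectation is two to three times as much dATP, dGTP and dTTP relative to NTPs, with dCTP down by as much as half.

Quantify all eight nucleotides, then divide the NTP total by your intact cell count. If treated and control values agree, divide each dNTP by that NTP total and take the treated-to-control ratio. If they differ, compare dNTPs per intact cell. Falling NTPs could produce your apparent increase, and rising NTPs could conceal a real one. Report raw amounts as well, remembering that cell death lowers them.

If most dNTPs rose, general starvation is an unlikely explanation for the slowdown. Evidence is sparse and varies between labs, so repeat with milder exposures, checking viability and whether cells gather in early S phase.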